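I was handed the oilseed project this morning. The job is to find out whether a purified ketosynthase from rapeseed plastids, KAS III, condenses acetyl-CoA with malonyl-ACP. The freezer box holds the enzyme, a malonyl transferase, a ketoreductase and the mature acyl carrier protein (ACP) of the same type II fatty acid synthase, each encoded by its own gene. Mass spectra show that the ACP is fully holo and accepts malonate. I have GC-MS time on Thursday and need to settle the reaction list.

Is there any reason to distrust the native carrier? I would worry if it had been cut out of an iterative type I synthase. A normally tethered ACP can load properly and still give no product with its own active ketosynthase, which justifies testing *E. coli* ACP alongside it. But this is a type II carrier. It already works as a separate protein in the plant, and nobody has removed a tether. I will use the rapeseed ACP alone.

I will mix it with the three enzymes, acetyl-CoA, malonyl-CoA and NADPH, and take samples at several times. Then I will release the bound product with base, acidify, extract and silylate, and identify 3-hydroxybutyrate against an authentic standard.

My list needs the complete reaction in triplicate, a tube without KAS III and a tube without malonyl-CoA. A peak that grows with time and requires both will count as condensation. If nothing appears, I will make the ordinary checks on acetyl priming, ketoreductase activity and extraction recovery.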